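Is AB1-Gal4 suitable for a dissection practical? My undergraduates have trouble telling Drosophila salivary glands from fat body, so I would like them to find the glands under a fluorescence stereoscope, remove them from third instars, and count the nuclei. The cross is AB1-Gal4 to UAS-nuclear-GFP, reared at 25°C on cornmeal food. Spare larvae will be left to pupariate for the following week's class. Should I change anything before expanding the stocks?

Choosing a catalogued gland driver goes wrong when it drives a killer gene. With UAS-hid, AB1 leaves no surviving larvae, probably because it also expresses in vital tissues. That job calls for unshocked GawB-derived hsp70-Gal4, kept below 30°C on moist yeast paste.

Your cross expresses only nuclear GFP, so expression elsewhere should be harmless and the glands remain intact. Go ahead with AB1 and your normal food. Check a few larvae for bright glands before class, and expect the spares to pupariate as usual.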